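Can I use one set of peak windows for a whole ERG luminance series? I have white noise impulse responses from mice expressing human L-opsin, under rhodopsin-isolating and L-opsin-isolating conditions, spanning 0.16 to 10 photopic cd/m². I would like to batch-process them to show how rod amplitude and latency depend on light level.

Not until you have checked which way up each response is. Between roughly 2.5 and 10 cd/m², the rhodopsin waveform may become an inverted near-copy of the cone response, with little loss of size. Fixed windows would log its 40 ms dip as the rod trough. Use signed correlation to ask whether each trace better matches your dimmest rod response or the sign-reversed L-opsin response at equal luminance. Batch-process the rod-like levels, and report inverted ones outside those curves. Reports are mixed, so confirm the pattern in your animals.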